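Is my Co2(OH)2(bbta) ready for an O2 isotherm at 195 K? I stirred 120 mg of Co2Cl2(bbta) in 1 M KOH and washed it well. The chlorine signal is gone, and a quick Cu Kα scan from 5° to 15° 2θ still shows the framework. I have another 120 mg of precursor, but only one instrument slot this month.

Your scan stops before the Co(OH)2 peaks near 19°, 32.5° and 38°. KOH can make significant amounts of that solid, lowering uptake per gram despite complete chloride loss. Put your spare precursor, desolvated, through three day-long soaks at room temperature, using 120 mL of new 1 M aqueous ammonia each time, then wash well with water. The weak base delivers hydroxide gradually. People's results do vary between labs, so scan both batches out to 40° before choosing. Get elemental analysis too, since cobalt fluorescence can bury weak peaks.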